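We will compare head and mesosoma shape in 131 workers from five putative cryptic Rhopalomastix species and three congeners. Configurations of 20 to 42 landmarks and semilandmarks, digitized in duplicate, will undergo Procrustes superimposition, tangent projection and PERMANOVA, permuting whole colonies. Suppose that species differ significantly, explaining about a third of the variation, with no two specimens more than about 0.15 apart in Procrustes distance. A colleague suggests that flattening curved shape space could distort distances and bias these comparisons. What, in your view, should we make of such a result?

Let's draw an arc for shape space and a line touching it at the mean shape. Our colleague is right that moving points from the arc onto the line changes their distances, so we need to see how much of the arc our ants occupy. No two are more than about 0.15 apart, which is roughly nine degrees on a unit sphere.

Now we take a generous case and put a specimen the full 0.15 from the mean. Orthogonal projection places it at the sine of 0.15, or about 0.1494, a shortening of 0.4%. Even a short radial step at that outer edge shrinks by only about 1%. Most specimens lie much nearer the mean, and relative distortion falls with the square of that distance, so typical errors will be a few tenths of a percent or less. Having 20 to 42 points adds dimensions without enlarging these angles.

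Next we carry that into PERMANOVA, which works with squared distances. Those change by roughly 2% at worst and usually far less, and within-species and between-species distances shrink together. Our one-third of explained variation would move by a fraction of a percentage point. Each colony permutation also uses the same projected data, so only a P value already on the threshold could change sides.

We should therefore accept the result as evidence of real shape differences among the sampled species, accounting for about a third of the variation, with negligible projection bias. We can show our colleague a plot of tangent against Procrustes distances, expecting a slope and correlation very near one, and use pairwise comparisons to establish which of the five cryptic species differ.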